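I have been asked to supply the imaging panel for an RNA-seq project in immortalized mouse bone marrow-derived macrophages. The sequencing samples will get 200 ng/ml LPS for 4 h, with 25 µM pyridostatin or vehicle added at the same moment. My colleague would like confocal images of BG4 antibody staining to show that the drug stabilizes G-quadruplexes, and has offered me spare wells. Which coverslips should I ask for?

A quick panel copied from the two sequencing conditions could wrongly suggest that the drug does nothing. There is an immortalized mouse macrophage line in which simultaneous LPS wipes out pyridostatin's BG4 increase while the drug still blocks most secretion of many cytokines. Ours might behave that way too.

So my essential pair is 25 µM pyridostatin against matched vehicle, for 4 h, with no LPS. I also want LPS alone and the combination, with viability checked and all four imaged at the same settings. If drug alone fails to brighten the nuclei, I will sort out the compound, dose and stain first.

Should the combination exceed LPS alone, I can show that directly. Otherwise, I will display the flat pair beside the unstimulated pair and caption the increase as stabilization in unstimulated cells. I would then have evidence of an active ligand, without grounds to assign the expression changes to G-quadruplexes.

I will ask for all four conditions from three independent platings.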